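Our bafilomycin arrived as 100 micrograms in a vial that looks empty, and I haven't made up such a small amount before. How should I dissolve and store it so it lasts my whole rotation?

Dissolve it in anhydrous DMSO directly in the vial, then freeze small aliquots at -20 °C. An empty-looking vial is normal, as 100 micrograms forms a barely visible film.

Assuming it's bafilomycin A1 (about 623 g/mol), adding 161 microlitres gives 1 mM. Let the closed vial reach room temperature to avoid condensation, and spin it briefly before opening. Wear gloves, since it's toxic and DMSO carries compounds through skin. Run the DMSO down the walls, cap, vortex well, leave for five minutes and spin again.

For easier pipetting, I'd transfer that to a 2 mL tube and add another 1.445 mL of DMSO, using some to rinse the vial. That gives about 1.6 mL at 100 micromolar. Adding 1 microlitre per mL of medium then gives the usual 100 nM dose and 0.1% DMSO, which you should match in your controls. Keep it at 1 mM instead if you're combining drugs and need less solvent.

Make 20 to 50 microlitre aliquots in tightly capped tubes and keep them dark. They should last about three months, and if your rotation is longer, put the spares at -80 °C. Thaw one per experiment and dilute into warm medium just before use. You have enough for roughly 1.6 litres of medium, so you can afford to discard leftovers.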